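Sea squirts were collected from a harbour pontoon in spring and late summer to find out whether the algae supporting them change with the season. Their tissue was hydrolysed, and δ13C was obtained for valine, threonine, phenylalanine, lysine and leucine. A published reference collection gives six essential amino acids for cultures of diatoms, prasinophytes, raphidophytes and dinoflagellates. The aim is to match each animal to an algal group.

Isoleucine is absent from the animals' measurements, and the distinction between diatoms and prasinophytes depends on it. To see how one value can matter so much, consider how the data arise.

An alga builds amino acid i with a carbon isotope value

x(i) = b + f(g, i) + error,

where b is a baseline shared across the sample and f is the biosynthetic offset for group g. Animals obtain essential amino acids from food with little isotopic change, so they inherit this pattern.

Subtracting the sample's mean over a panel P removes b:

c(i) = x(i) − mean of x over P.

Because c depends on P, cultures and animals must be centred over identical panels. The centred values sum to zero, so any one can be dropped and reconstructed from the others. An amino acid that was never measured cannot be reconstructed.

Linear discriminant analysis then distinguishes two groups according to

D² = dᵀS⁻¹d,

where d is the difference between their mean centred values and S is the pooled within-group covariance, both with one column dropped. If most of D² depends on one measurement, removing it collapses that pair, even when other amino acids dominate the first discriminant axis. Thus these four groups remain separate without lysine, whereas diatoms and prasinophytes overlap without isoleucine. A real seasonal switch between them could vanish.

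The procedure follows directly.

1. Centre and fit the cultures with six amino acids, then recentre and refit with the available five.
2. Compare leave-one-out errors for each pair. The overlap is documented in just one library, so its size needs checking.
3. If the pair merges, measure isoleucine or pool the two. If pooling defeats the question, compare individual centred values between seasons.
4. When assigning animals, inspect their distances from the clusters, since unrepresented foods such as cyanobacteria have no class. Interpret the labels as similarity rather than dietary shares.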